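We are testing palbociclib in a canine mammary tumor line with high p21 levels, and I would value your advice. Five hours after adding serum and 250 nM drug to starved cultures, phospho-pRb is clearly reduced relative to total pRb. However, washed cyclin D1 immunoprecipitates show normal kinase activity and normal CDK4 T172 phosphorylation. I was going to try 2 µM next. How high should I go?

Stay at 250 nM, since reduced cellular phospho-pRb already indicates inhibition. Washing should remove palbociclib, and treatment apparently leaves phosphorylated, active CDK4 free of p21, so cyclin D1 precipitates can look untouched.

Split each lysate between cyclin D1 and p21 pull-downs, because neither represents the other. Compare CDK4 recovery, phosphorylated fraction and activity per CDK4, expecting activation to fall only with the p21 antibody. The evidence comes from one human line, so check yours by depleting p21 and testing whether cyclin D1-associated activity remains.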